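Dear colleague,

Anyone seeing a dyed protein respond in a binding assay might assume that the dye sits where it was aimed. But a maleimide intended for cysteine will slowly settle on amines when that cysteine is locked in a disulfide, and the mislabeled protein can still respond.

A correct mass can give similar false comfort. Link two amino esters through a sulfamide using heat and excess base, and pure ingredients can become a mixture of stereoisomers, probably because protons come off and return at the stereocentres. Both steps are trusted to make one change and quietly make another. That brings me to your plan.

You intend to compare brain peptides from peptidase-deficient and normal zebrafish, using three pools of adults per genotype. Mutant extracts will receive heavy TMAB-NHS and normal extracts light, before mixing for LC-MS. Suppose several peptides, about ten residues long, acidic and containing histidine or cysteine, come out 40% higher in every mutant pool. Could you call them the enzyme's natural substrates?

Notice that each genotype always meets the same vial of reagent. Whatever else that vial does to susceptible molecules will recur faithfully and look biological. Your tag is the counterpart of the dye or base, and your side chains are the bystanders. If the light reagent diverted about 30% of a peptide and the heavy spared it, you would see your whole increase with no real accumulation.

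I can't say that this will happen in your extracts, but TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys. Search for +125.897 and +251.793 Da on the first two and +24.995 Da on the third. Swap tags between replicates, since a real difference should follow genotype. Until identical aliquots give equal channels and negligible side products, leave every peptide with these residues out of your quantification, even its unmodified form, and measure those candidates label-free.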